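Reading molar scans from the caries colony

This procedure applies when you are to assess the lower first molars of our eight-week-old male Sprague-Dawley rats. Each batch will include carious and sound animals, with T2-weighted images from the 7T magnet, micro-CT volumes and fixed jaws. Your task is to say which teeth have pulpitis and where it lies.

Calling bright pulp inflamed is customary, but it mislabels almost every healthy molar, whose horns are bright anyway.

1. Stage lesions by micro-CT, since interpretation depends on depth.
2. Mark horn-only brightness as nondiagnostic, because healthy and mildly inflamed horns look alike.
3. Compare with identically scanned, same-age sound teeth. Wider brightness under deep lesions and darkening around exposures both accompany inflammation. This reading is usable, although its accuracy is not established.
4. Send teeth for histology whenever early pulpitis or severity matters, as the scans cannot settle either.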